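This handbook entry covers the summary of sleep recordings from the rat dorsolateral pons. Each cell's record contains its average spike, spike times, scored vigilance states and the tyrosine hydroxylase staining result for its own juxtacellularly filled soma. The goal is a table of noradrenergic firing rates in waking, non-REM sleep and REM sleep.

A hasty table would mix cell types if identity were guessed from spike width, which overlaps between them. Relative trough timing helps in that situation. These cells were individually filled and stained, so proceed normally.

1. Select the tyrosine hydroxylase-positive cells, whatever their waveforms, because staining identifies them directly.
2. Divide each cell's spike count in each state by the time spent there, because states differ in duration. Use data from before filling, which disturbs firing.
3. Summarize rates by state and animal, because cells from one rat are not independent.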